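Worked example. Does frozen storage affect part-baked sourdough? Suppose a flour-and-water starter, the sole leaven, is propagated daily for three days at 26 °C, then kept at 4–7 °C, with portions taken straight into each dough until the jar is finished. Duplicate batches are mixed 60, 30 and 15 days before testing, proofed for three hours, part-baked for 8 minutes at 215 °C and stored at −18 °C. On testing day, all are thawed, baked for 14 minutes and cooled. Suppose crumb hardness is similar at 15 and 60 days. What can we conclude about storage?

The starter is never refreshed, so the 15-day bread is leavened with a culture that has spent 45 more days in the fridge. Over that time, acid accumulates and yeast activity declines, and a fixed three-hour proof gives little chance of recovery. The later dough will probably rise less and bake denser and harder. That could mask firming in the 60-day bread, and duplicates share the same bias.

Similar hardness therefore does not show that frozen storage has no effect, because starter age and storage time changed together. Instead, freeze loaves from one dough, then bake and measure them after 15, 30 and 60 days, repeating with independent doughs.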